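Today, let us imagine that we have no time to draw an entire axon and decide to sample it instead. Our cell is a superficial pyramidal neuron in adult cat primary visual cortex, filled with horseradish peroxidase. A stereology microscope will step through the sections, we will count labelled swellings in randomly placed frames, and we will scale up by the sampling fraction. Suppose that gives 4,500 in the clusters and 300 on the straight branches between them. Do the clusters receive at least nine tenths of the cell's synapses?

Each mark in a counting frame arises because the filled axon widens enough for you to notice. In the clusters of these cells, almost every widening is a synaptic bouton. Along the linking branches only about half are, counting the very small ones, and the others contain mitochondria with no vesicles. Your optics cannot resolve the synapse itself. Random sampling gives you a fair estimate of swellings, and scales up the nonsynaptic ones along with the rest.

So work at 100×, include the smallest swellings, and scale up the two compartments separately. Leave the cluster figure at about one synapse per bouton. Multiply the linking figure by 0.4 and then by 1, which here gives 120 to 300 synapses.

Now ask whether your answer moves. The clusters' share is 4,500 out of 4,620 at one end and 4,500 out of 4,800 at the other. Had those fallen either side of nine tenths, you would take samples of both compartments to serial electron microscopy. Both exceed it, so answer yes and report about 94 to 97%.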